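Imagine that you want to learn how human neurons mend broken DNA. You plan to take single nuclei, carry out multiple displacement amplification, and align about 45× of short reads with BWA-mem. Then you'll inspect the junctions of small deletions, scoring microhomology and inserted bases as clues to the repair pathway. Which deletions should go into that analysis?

You need to keep chimeras out, because they have junctions too, and you'd be mistaking test-tube chemistry for repair. So you check linkage to a heterozygous SNP, and you're tempted to demand a perfect match, since that works for point mutations. But try it on phaseable germline deletions, which we know are real, and about three in ten disappear. We can't yet say whether somatic deletions go at the same rate.

Now let one read on the deletion haplotype look like reference, while still allowing no deletion reads on the other. You get about half of those losses back. You also let more false junctions in, and for your question that matters a great deal. So throw out candidates with over 40% of their phaseable support inverted, or with internal heterozygous SNPs averaging over 10% minor-allele reads. Then raise the required support in each cell until estimated false discoveries drop below one in ten.

Before scoring any microhomology, try both rules on inherited deletions in a handful of your neurons. If perfection is cheap, keep it. If that one read buys substantially more, take it, along with the controls.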